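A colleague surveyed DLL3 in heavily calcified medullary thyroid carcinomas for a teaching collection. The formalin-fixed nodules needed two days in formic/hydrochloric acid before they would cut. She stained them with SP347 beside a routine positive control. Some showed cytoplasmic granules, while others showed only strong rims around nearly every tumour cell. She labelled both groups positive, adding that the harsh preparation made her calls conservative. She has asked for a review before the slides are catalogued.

The claim that these calls are conservative does not hold. Two days in strong acid can reduce real DLL3 staining, but it can also produce membrane staining in cells that lack the protein. Errors are possible in either direction.

She should sort the slides by location of signal. Tumours with granular cytoplasmic staining can keep their positive label, with a note that intensity may be understated. Those with rims alone should leave the positive collection and be labelled "indeterminate, possible decalcification artefact". Having nearly every cell stained does not rescue them. A negative label would be unjustified too, as the acid might have removed genuine cytoplasmic signal.

To settle each case, she should stain a soft part of the same nodule that was embedded without decalcification, or failing that an undecalcified nodal deposit. Recuts carry the same damage, and her routine control cannot reveal it.

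This warning rests on limited cell-line evidence, so its frequency in thyroid tissue is unknown. She can check by giving known negative tissue the same two-day treatment beside an untreated portion.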